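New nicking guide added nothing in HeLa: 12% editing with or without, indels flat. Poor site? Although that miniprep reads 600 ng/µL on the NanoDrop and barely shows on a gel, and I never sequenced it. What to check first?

Check the miniprep first. A plasmid at 600 ng/µL should give a very bright band from 1 µL, so you probably transfected far less guide than you thought. Unchanged editing and indels both fit with no second nick.

These are the causes I'd consider, likeliest first:

1. The prep contains little plasmid. RNA carryover inflates the NanoDrop reading, often because the RNase A is old or was omitted. Measure it with a dsDNA dye such as Qubit, or run a nominal 200 ng, linearized, beside a trusted plasmid. If it is low, prepare it again from a fresh colony with fresh RNase A.

2. The construct is wrong. Empty vector is common in guide cloning, so sequence the promoter, spacer and scaffold, and pick two more colonies in case. Also confirm that the guide targets the opposite strand to the pegRNA and has its intended PAM, normally NGG, at the target.

3. The guide is inactive or badly placed. If the DNA checks out, transfect it with ordinary Cas9 nuclease and measure indels after three days. Few indels means you need a different spacer, while good cutting suggests the nick position is unhelpful.

Repeat with verified DNA at roughly 9:3:1 editor to pegRNA to nicking guide by mass, keeping total DNA constant, and harvest at 72 hours. Include a known working PE3 pair if you have one.

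If there is still no gain, try two or three other nicks 40 to 90 bp from the pegRNA nick, or a PE3b guide that matches only the edited sequence. For PE3b, search NAG as well as NGG PAMs, since SpCas9's weak recognition of NAG is sometimes enough. HeLa has active mismatch repair, so for a small edit, adding MLH1dn may help more than any nick.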